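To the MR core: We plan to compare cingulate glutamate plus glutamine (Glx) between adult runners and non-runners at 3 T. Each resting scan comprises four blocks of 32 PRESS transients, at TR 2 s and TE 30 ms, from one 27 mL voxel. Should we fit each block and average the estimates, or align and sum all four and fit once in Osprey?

Reply: Adding four sub-spectra brings edited HERMES to mind, and raises the question of whether a weak signal is being fitted among overlapping ones. Such fits can reflect spectral quality as well as concentration. In adults, Glx from the HERMES sum can vary more than Glx from its GABA difference spectrum and follow linewidth, and neither reliably ranks people as short-TE PRESS does, even rescaled. Labs' results are mixed, so check that if you ever use HERMES.

The suspected cause, however, needs Glx weakened by a long echo time. Your blocks are unedited repeats at 30 ms, so their sum is simply a short-TE PRESS spectrum, the preferred measure. Align the transients, sum all 128, and fit once with your usual basis set.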